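The bottom layer of a sucrose gradient is where users look for synuclein protein fibrils. Dense protein clusters with no fibrous structure can settle there too, so measuring the layer as a whole overstates the fibril yield.

Our gel scanner has a comparable blind spot. When DNA nicks are labeled with fluorescent nucleotides, contaminants from the dye stock can migrate alongside the DNA, and the scanner adds their glow to the real signal. Each method sorts by one property, and silently pools whatever is alike in that respect. Keep this in mind for requests like the following.

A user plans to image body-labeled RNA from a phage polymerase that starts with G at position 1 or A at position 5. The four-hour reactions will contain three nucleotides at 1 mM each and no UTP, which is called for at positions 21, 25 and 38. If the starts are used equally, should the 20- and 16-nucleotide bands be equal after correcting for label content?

They should only if every chain stops at 21. A wrong base or contaminating UTP can let a downstream chain continue to 25, where it measures 20 nucleotides. It then joins the upstream product as the clusters join the fibrils. Any such leak from the downstream band makes the upstream start look favored, by an amount that has to be measured for this enzyme.

We therefore accept the longer band only as an upper limit until its 5′ ends are known. No sizing step will separate RNAs of equal length, so please bring matched reactions labeled separately with γ-32P ATP and γ-32P GTP, untreated with phosphatase, and an inactive-enzyme control. In the ATP lane, divide the long signal by the short. Multiply the molar amount of body-labeled short RNA by this ratio, add that amount to the downstream total, and subtract its signal, allowing for its own label content, from the long band before calculating the upstream total.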